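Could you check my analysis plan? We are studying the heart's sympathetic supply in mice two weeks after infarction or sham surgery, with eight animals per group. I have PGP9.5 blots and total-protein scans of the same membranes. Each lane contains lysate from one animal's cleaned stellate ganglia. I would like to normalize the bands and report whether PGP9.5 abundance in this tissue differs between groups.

Your plan suits this question. PGP9.5 blots mislead when ventricular homogenate is used to estimate innervation. Cardiomyocytes also make this protein, known as UCHL1, and they appear to supply most of it in healthy mouse myocardium, as well as its increase after infarction. Your lysates come from stellate ganglia, which lie outside the heart and contain no cardiomyocytes, so you can proceed with ordinary densitometry.

1. Use a dilution series of pooled lysate to confirm that both the band and the total-protein stain are within their linear ranges.
2. Subtract local background and divide each band by the total protein in its lane.
3. Divide each normalized value by the sham mean on the same membrane, making sure both groups are represented on every membrane.
4. Average technical repeats so that each mouse contributes one value.
5. Compare groups with Welch's t-test if the distributions are reasonable, and give the difference with its confidence interval.

Report the outcome as you proposed, as PGP9.5 abundance per unit of stellate ganglion protein.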